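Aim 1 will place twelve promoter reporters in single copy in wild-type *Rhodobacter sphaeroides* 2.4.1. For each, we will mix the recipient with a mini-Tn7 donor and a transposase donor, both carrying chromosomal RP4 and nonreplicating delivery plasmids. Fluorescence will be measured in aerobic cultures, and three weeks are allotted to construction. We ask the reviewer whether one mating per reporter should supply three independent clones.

Review: All twelve constructions rest on one step whose efficiency in this host is assumed. Methods for introducing DNA can perform very differently between species, and if a shared step falls below the rate needed for one colony, the whole series fails together.

That step is the three-strain mating, which can yield nothing in wild-type *R. sphaeroides* despite RP4 in both donors. Published experience is slight, but twelve empty plates are a realistic outcome, and they would use up much of the allotted time.

I recommend two changes. First, include a counterselectable conjugal helper strain, such as a DAP auxotroph carrying pEVS104, in every mating, at the same volume as the transposon donor. It looks superfluous, yet it recovers integrants by an unknown mechanism.

Second, begin now to build a recipient that constitutively expresses tnsABCD from a pBBR1 plasmid. This substantially improves recovery, probably because the brief expression from a suicide plasmid is limiting, and one such strain will serve all twelve reporters. Grow it under plasmid selection before mating. Then grow the integrants for 24 hours without selection, when about a third should have lost the plasmid, and confirm the junction in cured clones by PCR.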